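An immunoblot of isolated plant peroxisomes is supposed to verify that a protein has been imported. However, a tagged protein may ferry RNA inside efficiently and still give hardly any band. It is possibly degraded or sent back out soon after arriving.

Fluorescent dextran is supposed to report how fast fly cells drink. Because they also release it within minutes, a drug that hinders both uptake and release can leave the eventual signal unchanged. Each assay shows what has accumulated, which cannot by itself tell us how much has passed through.

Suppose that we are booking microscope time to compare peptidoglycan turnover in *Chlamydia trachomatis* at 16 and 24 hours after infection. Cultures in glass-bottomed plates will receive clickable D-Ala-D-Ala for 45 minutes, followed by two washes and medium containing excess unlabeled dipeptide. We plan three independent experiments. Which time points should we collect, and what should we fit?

The wall is our peroxisome or fly cell, with label moving both in and out. In those assays exit can obscure entry, whereas here entry obscures exit, so entry is what we must control. The bacteria continue to use probe retained after washing, and unlabeled dipeptide reduces this only slightly. Totals can stay flat, and a fit per bacterium would then return roughly the generation time, overstating the half-life about tenfold. We could end up comparing growth at the two ages. Build the schedule around a reversible block instead.

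1. At each age, verify that 125 µM MP265 added with the probe prevents labeling.
2. Run inhibitor, vehicle and competitor chases, collecting at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Check for lysis.
3. Fit background-subtracted integrated fluorescence per inclusion under the block to A·exp(−kt) + C. Report ln(2)/k as the half-life during arrest.
4. Reserve wells for inhibitor removal at one hour. Fix them after 30 and 60 minutes without probe, and read returning signal as evidence of a reservoir.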